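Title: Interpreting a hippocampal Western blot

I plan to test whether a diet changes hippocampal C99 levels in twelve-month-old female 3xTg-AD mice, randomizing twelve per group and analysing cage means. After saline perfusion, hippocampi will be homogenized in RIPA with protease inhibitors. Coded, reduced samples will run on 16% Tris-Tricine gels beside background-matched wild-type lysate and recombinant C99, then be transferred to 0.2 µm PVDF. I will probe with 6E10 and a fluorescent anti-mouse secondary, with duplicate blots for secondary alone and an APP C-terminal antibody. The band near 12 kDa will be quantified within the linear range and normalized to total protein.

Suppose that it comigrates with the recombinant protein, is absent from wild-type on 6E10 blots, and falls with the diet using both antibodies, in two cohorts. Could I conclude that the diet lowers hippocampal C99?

The main question is whether something other than C99 could produce a diet-sensitive band near 12 kDa. The 6E10 antibody recognizes the amino-terminal region of human amyloid beta, so it also detects full-length APP, soluble APP alpha and amyloid beta oligomers. The first two are far too large to interfere, but an SDS-stable trimer could run close to C99 and would also be absent from wild-type mice. However, a trimer lacks the APP carboxyl terminus, so it cannot explain a matching fall with the C-terminal antibody.

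That second antibody also detects C83 and C89, but both lack the 6E10 epitope, and 16% Tris-Tricine gels are suited to separating such fragments. Separate decreases in an oligomer and a shorter fragment, both at the position of recombinant C99, would be a strained explanation. Endogenous mouse immunoglobulin is also unlikely to interfere, since perfusion removes much of it, its reduced chains run near 25 and 50 kDa, and the secondary-only blot would expose any remaining signal.

Sample handling could mislead if the diet changed C99 recovery rather than its abundance. RIPA generally extracts this small membrane protein well, though, and nothing stated suggests a diet-dependent shift into insoluble material. Protease inhibitors limit degradation, the 0.2 µm membrane limits loss during transfer, and total protein normalization avoids relying on a housekeeping protein that might respond to diet. The diet could reduce expression of the APP transgene, but that would be an explanation for lower C99 and would leave the observation intact. The proposed claim does not specify a mechanism.

None of these risks is strong enough to justify altering the design, so the work should go ahead as planned. If the stated results appear in both cohorts, it would be reasonable to conclude, with fairly high confidence, that the diet lowers hippocampal C99, as measured in RIPA extracts from twelve-month-old female 3xTg-AD mice. The risk that the band has been misidentified would be low.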